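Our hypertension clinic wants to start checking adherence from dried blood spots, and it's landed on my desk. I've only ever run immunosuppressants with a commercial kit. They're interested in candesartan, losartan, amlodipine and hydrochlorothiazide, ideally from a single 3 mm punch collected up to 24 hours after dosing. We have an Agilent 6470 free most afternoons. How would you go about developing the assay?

I'd develop one extraction and one LC run with polarity switching, adding losartan's acid metabolite, EXP3174. Losartan's half-life is only about two hours, so adherent patients can test negative for the parent at 24 hours.

Establish sensitivity first, because a 3 mm punch holds only about 3 µL of blood. I'd aim initially for 0.5 to 1 ng/mL for amlodipine, 1 to 2 for candesartan, losartan and EXP3174, and 5 for hydrochlorothiazide, then check those against troughs at the lowest prescribed doses. Buy candesartan itself rather than the cilexetil prodrug, and labelled internal standards for everything.

Optimise from positive transitions of 441 to 263 for candesartan, 423 to 207 for losartan, 437 to 235 for EXP3174 and 409 to 238 for amlodipine, with 296 to 269 in negative for hydrochlorothiazide. Add a qualifier for each. Use a 50 × 2.1 mm C18 at 0.4 mL/min, running 5 to 95% acetonitrile over five minutes.

Try 1 mM ammonium fluoride in the aqueous phase first, as on a Jet Stream source it can give sartans roughly ten times the positive mode signal they have with formic acid. The gain may differ on your 6470, and the other drugs may not benefit, so compare it with 0.05% formic acid using a 5 ng/mL mix, flushing between additives and allowing for retention shifts. Choose by qualifier signal to noise for the drugs furthest from target. If you choose formic acid, reduce it if hydrochlorothiazide is weak.

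Shake the punch for 30 minutes in 150 µL of 80% methanol containing the internal standards. Evaporate the extract, reconstitute in 40 µL of 20% methanol and inject 10 µL. If sensitivity falls short, a 6 mm punch gives four times the blood. Volumetric microsamplers cost more but are better if haematocrit bias is troublesome.

Without a kit, you'll make calibrators and independent QCs by spiking fresh whole blood, keeping solvent below 5%. Dry spots for at least three hours and store them with desiccant in the dark, as amlodipine is light sensitive. Validate against ICH M10 and the IATDMCT dried blood spot guideline, including haematocrit, spot volume and postal stability.

Finally, collect 24-hour fingerprick samples after observed dosing before setting cutoffs. Plasma ranges won't transfer directly, especially as hydrochlorothiazide accumulates in red cells. Tell the clinic that results reflect recent intake, and amlodipine can remain detectable after several missed doses.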